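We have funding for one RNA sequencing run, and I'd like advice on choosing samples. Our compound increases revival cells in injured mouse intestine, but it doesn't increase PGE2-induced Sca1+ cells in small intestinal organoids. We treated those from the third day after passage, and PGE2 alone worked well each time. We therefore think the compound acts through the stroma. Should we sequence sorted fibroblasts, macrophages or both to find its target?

Most people would sort both populations and look for induced ligands, but your organoid result hasn't excluded the epithelium. You dosed as the roughly 72-hour burst of YAP activity after passage was ending. A compound that sustains YAP could work in injured tissue and Day 1 organoids, yet fail on Day 3. PGE2 remains effective then, so that control would look normal.

Before spending the money, replate and give the same dose or vehicle on Day 1, running 500 µM melatonin alongside as a known enhancer. Refresh with or without 500 nM PGE2 on Day 2, and measure the live Sca1+ percentage on Day 3. In each biological replicate, compute (combination − PGE2 alone) − (compound alone − vehicle).

If this is reliably positive and Clu agrees, prioritize epithelium for sequencing. If only melatonin enhances, the stromal explanation becomes more plausible. If neither does, troubleshoot the assay first. The precedent is just one compound at a high dose, so also compare active YAP and its targets after equally long early and late treatments.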